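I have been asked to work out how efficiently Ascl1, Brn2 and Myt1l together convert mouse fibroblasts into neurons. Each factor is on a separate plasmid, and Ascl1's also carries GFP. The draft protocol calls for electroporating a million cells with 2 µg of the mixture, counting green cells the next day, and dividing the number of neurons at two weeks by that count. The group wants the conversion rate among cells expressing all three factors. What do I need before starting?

The denominator needs the most thought. GFP tells me that a cell expresses the Ascl1 plasmid, and I would be assuming the other two. In A549 cells, electroporation leaves only about a fifth or a sixth of expressing cells detectably complete, even at a generous dose. My fibroblasts could be better or worse, so I can't borrow that as a correction. The numerator is mixed too, since a cell with part of the set might still become a neuron.

Dose comes next. Extra DNA does nothing for the complete share in lipofection, but it matters in electroporation. In A549 cells, 2 µg of each plasmid per million cells gives roughly five to twenty times as many complete cells as 2 µg in total. I'll start with 6 µg altogether and check that the fibroblasts tolerate it.

My pilot will go as follows:

1. I'll keep GFP on Ascl1, and put eCFP on Brn2 and mCherry on Myt1l.
2. I'll electroporate each plasmid separately so that I can unmix the colors.
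3. I'll run all three pairs, using each to place the gate for the color left out.
4. After one day, I'll measure triple-positive cells as a share of green cells and as a fraction of all live cells.
5. I'll divide the number of cells I want to plate by that second fraction to size the main run, then add a margin for losses.

Transient reporters fade, so I should sort early and culture the selected cells separately. Efficiency will be neurons at two weeks divided by sorted cells plated, and I'll describe the starting population by its day-one reporters.

I shouldn't assume that three gates will give better conversion than GFP alone. They do let me say which cells I counted. If at least nine in ten green cells show both other colors, which is enough for our purpose, I'll sort on GFP. Below that, I'll plate only triple-positive cells.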